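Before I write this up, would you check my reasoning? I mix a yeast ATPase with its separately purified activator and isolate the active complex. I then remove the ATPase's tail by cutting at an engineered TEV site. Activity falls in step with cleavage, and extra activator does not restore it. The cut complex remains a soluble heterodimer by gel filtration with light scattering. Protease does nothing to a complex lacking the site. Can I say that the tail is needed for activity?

Yes, you can. Mixing can mislead when a truncated enzyme is made without a partner that would have protected it from aggregation, and that calls for co-expression. Your enzyme, however, was already active and bound to its activator when it lost the tail, and it stayed in an unaggregated complex. The shortened form was never left unprotected. Plot initial rate against fraction cleaved at saturating activator, show the protease control and the mass measurement, and report that the tail is required for activity under your in vitro conditions.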